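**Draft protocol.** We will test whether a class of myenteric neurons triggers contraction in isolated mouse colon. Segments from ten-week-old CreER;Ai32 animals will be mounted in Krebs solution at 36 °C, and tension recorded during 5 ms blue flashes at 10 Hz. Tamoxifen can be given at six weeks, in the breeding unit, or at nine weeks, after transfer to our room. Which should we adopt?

**Comments.** The choice also sets how long the cells have to make the protein that will excite them. A gene can be switched on quickly while its product takes much longer to reach a working level. If these neurons remain below threshold, the muscle won't respond, and you may wrongly decide that they can't drive contraction.

In one spinal interneuron line, induced Ai32 barely depolarizes cells after one week and needs about three to fire them, probably owing to gradual opsin build-up. Enteric neurons may behave differently, so this favours the longer interval without guaranteeing it.

1. Dose at six weeks, and keep the four-week interval the same in all groups.
2. In pilot tissue, measure labelled neurons' peak photocurrent at −70 mV with a 500 ms step. Try a longer wait if it is small.
3. Using the organ bath's light intensity, measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Even constitutive expression leaves some spinal populations unreliable at 2 Hz.
4. Stimulate at a rate that the neurons follow, and interpret a flat tension trace only after confirming that they spike.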